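Dear student,

Seeing young liver flukes grow again after a week of high-dose hydroxyurea, you might assume that the drug had merely paused their stem cells. Yet dividing cells remain scarce days after washout, possibly because they have died. A true stem-cell gene could then be rejected for failing to rebound.

A treatment intended as a clean switch can damage what it acts on. Now consider your proposal.

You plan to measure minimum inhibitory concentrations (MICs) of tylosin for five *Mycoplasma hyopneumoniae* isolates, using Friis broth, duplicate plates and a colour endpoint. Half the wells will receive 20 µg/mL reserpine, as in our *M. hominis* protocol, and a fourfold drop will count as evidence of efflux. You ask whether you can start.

You too are trusting a long exposure to do only one thing, so any wider damage will be read as that thing. Reserpine is your hydroxyurea, and the acid-producing bacteria are your stem cells. If they falter, colour change lags, and you may report efflux where none exists. Your drug stays in throughout, so you need to show normal growth in its presence, rather than recovery afterwards.

Please change the dose first. At 20 µg/mL, reserpine alone inhibits *M. hyopneumoniae*, and you cannot assume that halving it suffices. Use 5 µg/mL, which can leave growth untouched while lowering some macrolide MICs several hundredfold. That evidence comes from one lineage, so include reserpine-only and solvent-only wells for all five isolates. They should turn at the same time. Wherever reserpine delays them, reduce it further.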